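# Comparing tissue drug levels by laser-capture microdissection

When you measure a drug by laser-capture microdissection (LCM) and LC-MS/MS, it is usual to trust matrix-matched calibrators and a deuterated internal standard, and to expect losses to cancel in ratios. For the lipophilic drug SQ109, they do not cancel. Expect LCM of cellular lesion rims to read about tenfold below homogenates of whole cellular lesions. The gap is about 2.5-fold in uninvolved lung, so tissues with similar levels look roughly fourfold apart. Standards added at extraction cannot reveal drug that was lost earlier or remains trapped in the section.

This holds for γ-irradiated frozen lung sections from tuberculosis-infected rabbits. Whether it extends to other drugs, tissues or preparations isn't established, so check yours.

One guess at the cause is that the drug degrades during room-temperature dissection or extracts poorly from sections. Irradiation could instead be responsible. Anchoring to unirradiated homogenates helps in each case, so start with these steps.

1. **Keep handling short and optimize extraction.** A shrinking gap between LCM and homogenates tells you this is helping, but the gaps above persist even with such care. SQ109 also disappears almost entirely within a week from ex vivo caseum, the necrotic core of lesions. Loss during brief handling isn't established, but freezing caseum promptly is cheap, so do it.

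2. **Check each tissue type.** From a few dosed animals, compare a homogenate, an immediately extracted section and an adjacent LCM-processed section, matched for anatomy and irradiation. A drop only after LCM points to handling. A drop in both sections points to sectioning, extraction or calibration. If you irradiate, include an unirradiated homogenate too.

3. **Fit a separate scaling factor for each tissue.** Use homogenates from the same animals. Match the anatomy closely, because scaling a lesion rim to a whole lesion could erase a real difference. The correction is working if scaled values track homogenates across animals and sampling times. This shows consistency rather than accuracy, since it treats homogenates as the true value.

4. **Borrow a factor where no homogenate is available.** Start with the most similar tissue, such as cellular lesion for caseum. The accuracy of a borrowed factor isn't established, so repeat the analysis across a plausible range of factors. Borrowing is serving its purpose if your conclusion holds throughout.

If LCM and homogenates agree, use the LCM values as usual. If every tissue drops equally, keep the ratios between tissues and correct the absolute concentrations. If the drops differ, scale each tissue separately before comparing regions.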